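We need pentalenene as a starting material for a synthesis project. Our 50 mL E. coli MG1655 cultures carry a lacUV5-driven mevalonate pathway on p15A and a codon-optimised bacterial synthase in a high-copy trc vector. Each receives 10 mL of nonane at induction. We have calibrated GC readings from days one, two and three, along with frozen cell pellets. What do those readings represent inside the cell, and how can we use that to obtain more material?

Work backwards from the vial. Titre equals the overlay concentration times the remaining nonane volume, divided by 50 mL. Every molecule counted required one synthase turnover, so titre reflects the amount of working enzyme, its turnover rate and the time available.

Once FPP saturates that enzyme, the obvious remedy of supplying more precursor cannot speed it up. The surplus instead inhibits mevalonate kinase. The quantity left to increase is the enzyme itself, which trc can undersupply despite high copy number and recoding.

Therefore, give the synthase its own T7 promoter on a ColE1-type plasmid and use MG1655(DE3) so that it is transcribed. Leave the p15A module unchanged. Run the old vector alongside it in this new background at several IPTG levels, sampling daily for three days. Roughly threefold more pentalenene is plausible, though a plant synthase might gain only a fifth.

This mechanism is likely but unproven, so examine pellets from both strains. More soluble synthase, less FPP and more product together indicate that enzyme was limiting. Persistently high FPP suggests poor folding or slow catalysis.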